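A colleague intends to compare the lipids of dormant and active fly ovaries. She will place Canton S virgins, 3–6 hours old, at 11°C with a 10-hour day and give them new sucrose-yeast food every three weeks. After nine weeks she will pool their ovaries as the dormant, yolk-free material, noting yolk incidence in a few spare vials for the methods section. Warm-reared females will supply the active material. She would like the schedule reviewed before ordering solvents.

The natural first choice is a long cold period, on the assumption that it makes dormancy more complete. Here it would put plenty of yolk into the supposedly yolk-free pool. About half of Canton S females have yolk at nine weeks, even with no rewarming, and their lipid-rich oocytes could dominate the extract. A very early harvest is no better, as about half are yolky at one or two weeks. At three weeks, fewer than one in ten are.

She should inspect ovaries as she collects them and keep any with an oocyte at stage 8 or later out of that pool, recording how many she excludes.

The three-week window cannot be taken for granted on another diet or in another line, and w1118 has no such window. Before changing either, she should randomize one cohort across weeks 1, 2, 3, 6, 9 and 12, with at least four vials of about ten per date, and score them blind to find any low point.

For the present stock and food, I recommend approval with the harvest moved to three weeks.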